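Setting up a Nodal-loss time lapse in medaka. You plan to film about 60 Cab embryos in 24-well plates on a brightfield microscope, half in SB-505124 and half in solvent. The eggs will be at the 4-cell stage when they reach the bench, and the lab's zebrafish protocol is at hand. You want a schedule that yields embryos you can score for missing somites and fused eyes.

The usual approach is to add the drug straight away, as in zebrafish, but medaka given a Nodal inhibitor before the blastula stage can disintegrate, leaving nothing to score. The evidence is thin, and it is unknown whether the embryos' age, the dose or the solvent is responsible.

Separate the eggs with forceps and hold them at 28 °C in 17 mM NaCl, 0.4 mM KCl, 0.27 mM CaCl2 and 0.65 mM MgSO4. Wait until the blastula stage (stage 11), then add SB-505124 to 7.5 µM, with matched solvent in the control wells. Take a frame every 5 minutes from 8 to 45 hours after fertilization. Score at late segmentation, expecting somite loss, severe central nervous system defects and frequent cyclopia. This schedule is workable, although it leaves any earlier signaling untouched and may not block Nodal fully.

If you ever need earlier inhibition, first compare both start times on spare siblings, each with a solvent control. For scoring somites and eyes, dose at stage 11.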